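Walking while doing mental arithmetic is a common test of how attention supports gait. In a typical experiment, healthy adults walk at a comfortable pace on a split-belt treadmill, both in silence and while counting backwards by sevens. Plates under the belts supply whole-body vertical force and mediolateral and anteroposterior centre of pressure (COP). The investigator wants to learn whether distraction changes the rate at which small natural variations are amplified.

This rate is estimated from the initial slope of a log divergence curve, and the central decision is where to fit it. The rapid rise ends after approximately 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral COP, and a longer, poorly established time for anteroposterior COP. A one-stride fit consequently mixes rise with plateau for force while truncating both COP rises.

Waveform period is a poor guide. Guesses based on it can be about twofold too early for the first two signals and fourfold or more for the third. Slow drift along the belt might explain the anteroposterior behaviour, but this is untested.

Begin with an equal number of unfiltered strides from every trial, such as 150, and resample by spline to 200 points per stride. Reconstruct each signal's state space with its own delay, taken at the first minimum of mutual information. Verify the dimension, usually five, by false nearest neighbours. For every point, find the closest point belonging to another cycle and follow the pair forward. The mean natural logarithm of their separation after t strides is y(t).

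Next, plot each curve far enough to see it level off, allowing longest for anteroposterior COP. Measure its height as R = max(y) − y(0). The window opens when y first reaches y(0) + 0.1R and closes when it first reaches y(0) + 0.9R. The least-squares slope within it is the exponent per stride.

Finally, superimpose the fits on the curves. They should span the steep portion, and the rule should not be used where a prolonged gentle rise dominates the height. Confirm that any counting effect survives modest changes in thresholds and curve length. Test walking speed as a covariate, since it can conceal condition effects.

The timings rest on limited visual evidence, and fitting by height has no proven advantage in reliability. Comparisons with the literature should therefore also include conventional step or stride fits.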